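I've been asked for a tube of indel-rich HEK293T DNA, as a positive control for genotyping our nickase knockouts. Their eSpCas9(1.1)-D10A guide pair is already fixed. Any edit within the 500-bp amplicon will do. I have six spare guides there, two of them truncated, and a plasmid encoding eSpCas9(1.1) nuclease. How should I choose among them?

The obvious screen reports only candidates that complete several steps, so partial activity will be invisible. Similarly, a hormone-converting enzyme in young brain organoids can seem absent when only the medium is sampled, possibly because its product never gets out. Here, a guide might fail with the nuclease yet work in a D10A pair, perhaps because nicking needs no RuvC cut.

That could well be true of some of my six, but it would cost me something only if I were selecting nickase partners. Ours are settled, and an overlooked one can't spoil a tube of edited DNA. I'll transfect each guide with the nuclease, sequence the amplicons, and keep the sample with the most indels.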